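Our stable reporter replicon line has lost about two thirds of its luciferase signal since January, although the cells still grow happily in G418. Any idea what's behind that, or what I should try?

Most likely the population has drifted towards cells carrying less replicon, since surviving G418 takes much less expression than a bright signal does. The quickest fix is to thaw a vial from January or earlier. Compare it with current cells on one plate, using fresh substrate and normalising to cell number, then work through these causes.

1. If replicon RNA by RT-qPCR has fallen along with the signal, it's drift. Use the early stock, or reclone by limiting dilution and keep bright clones. Make fresh G418 and confirm that it kills parental cells.
2. If neo RNA is steady but the signal is low, suspect variants that have lost or mutated the reporter. RT-PCR across luciferase and sequencing will show this. More G418 won't help, so thaw or reclone.
3. If the early cells also read low, check the substrate, lysis buffer, reader settings and any new serum lot.
4. If the signal varies between passages, check confluence and test for mycoplasma. Many replicons decline in crowded cells, so assay at a consistent 70 to 80% confluence, and discard infected cultures.

If you have no early vial and recloning fails, rederive the line from the verified construct. Then bank plenty of vials and replace the working culture every 10 to 15 passages.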